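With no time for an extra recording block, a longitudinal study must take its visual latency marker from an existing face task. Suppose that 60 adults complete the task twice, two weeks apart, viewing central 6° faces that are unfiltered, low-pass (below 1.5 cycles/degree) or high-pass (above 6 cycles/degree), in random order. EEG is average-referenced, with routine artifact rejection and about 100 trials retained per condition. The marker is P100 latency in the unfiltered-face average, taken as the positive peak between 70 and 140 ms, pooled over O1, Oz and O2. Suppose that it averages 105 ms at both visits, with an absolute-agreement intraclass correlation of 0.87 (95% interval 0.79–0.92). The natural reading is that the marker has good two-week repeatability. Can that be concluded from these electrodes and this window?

The first consideration is whether the response to these faces reaches the chosen electrodes as a recognizable P100. A central 6° image stimulates both hemispheres and is expected to produce an occipital positivity covered by O1, Oz and O2. Its maximum may lie somewhat more laterally, but a latency marker need not be recorded at the amplitude maximum. Average referencing affects the waveform, yet it is applied at both visits and forms part of the marker's definition.

Spatial frequency could matter more. Fine detail can evoke an early midline negativity that overlaps the P100 and shifts its apparent peak, which would complicate a comparison between high-pass and low-pass faces, although findings on this effect vary from lab to lab. Here, however, only unfiltered trials enter the average. Any overlap from their own fine detail belongs to the same stimulus condition at both visits, and random ordering prevents the filtered faces from imposing a systematically different adaptation history.

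Averaging and peak selection come next. About 100 trials reduce uncorrelated noise roughly tenfold. The mean of 105 ms lies 35 ms from either boundary, leaving room for ordinary adult variation, while the N170 has the opposite polarity and the following positivity normally falls well beyond 140 ms. Occasional selection of a noise peak would tend to lower agreement, so that cost is already included in the result. Boundary values could inflate agreement if the same people repeatedly landed there, but that would require latencies several typical standard deviations from this mean. Pooling may blend slightly different peaks across the three sites, but the pooled latency is the very quantity whose repeatability was tested.

Finally, identical group means would not alone show that individuals are stable. The absolute-agreement intraclass correlation addresses that directly, penalizing both individual inconsistency and shifts between visits. A value of 0.87 implies measurement error of about 0.36 times the sample's standard deviation, and even the lower confidence limit of 0.79 is conventionally good. The estimate also comes from the task that the study will actually use, so no transfer from another protocol is assumed.

These electrodes and this window support the conclusion that unfiltered-face P100 latency has good two-week repeatability in this population. The study should use the marker as planned.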